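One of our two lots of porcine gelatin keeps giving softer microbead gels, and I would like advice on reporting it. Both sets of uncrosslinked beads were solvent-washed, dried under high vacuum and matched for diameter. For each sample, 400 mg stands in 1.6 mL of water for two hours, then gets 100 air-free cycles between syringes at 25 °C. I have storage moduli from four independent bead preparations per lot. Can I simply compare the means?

Yes, compare them as planned. High-vacuum drying lowers stiffness when powder is sheared as soon as it meets water, because the beads are slow to hydrate and cannot yet stick together. Yours stand in water for two hours first, beyond the hour needed to remove that delay, so there is no reason to change the drying.

Plot all eight values, treating each preparation as one replicate. Report the difference in mean storage modulus with a Welch confidence interval, and read it as a comparison of the two lots in their hydrated state.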